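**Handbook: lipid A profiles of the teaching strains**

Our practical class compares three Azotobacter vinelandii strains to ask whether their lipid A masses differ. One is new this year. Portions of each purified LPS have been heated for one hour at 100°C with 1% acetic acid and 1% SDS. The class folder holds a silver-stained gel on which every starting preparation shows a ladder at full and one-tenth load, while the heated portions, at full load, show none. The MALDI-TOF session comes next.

1. **Accept the existing hydrolysis for all three strains.** A newly added strain sometimes withstands acid that cleaves others of its species, and its spectrum may then reflect only part of its lipid A. That would leave a ladder in the heated lane. Here those lanes are empty although a tenth of the starting material is visible, which indicates cleavage of roughly 90% or better.

2. **Use the same recipe for any further portions.** Stronger reagents, hourly sampling and confirmation by another hydrolysis are meant for resistant material. With these strains, extra acid or heating would merely risk degrading the product.

3. **Recover the lipid A and acquire the spectra as normal.** Keep the matrix and instrument settings constant so that the profiles are comparable.

4. **Assign the peaks with ordinary care.** Even routine treatment can remove some phosphate (80 Da), aminoarabinose (131 Da) or acyl chains, so consider those losses before attributing a peak to biology.

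5. **Record the conditions and attach the gel image.** Together they show later readers why the standard preparation was adequate.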